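When can I trust a tagged protein? The A2A adenosine receptor, with a bulky tag on its inner tail, binds antagonist normally yet needs far more agonist to signal. The tag probably obstructs its partner G protein.

In yeast, a mutant cell-cycle protein reportedly worsens trouble in finishing mitosis when tagged, but relieves it when untagged. Nobody knows why. The two cases share a pattern: the tagged version gives a believable answer that is wrong for the original.

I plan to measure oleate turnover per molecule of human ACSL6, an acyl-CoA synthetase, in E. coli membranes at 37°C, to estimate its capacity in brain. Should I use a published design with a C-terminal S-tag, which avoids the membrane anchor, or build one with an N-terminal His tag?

Either way, a modified protein will speak for the native one, and extra residues near a working surface can hamper it without stopping it. My counterpart of the receptor's tail is the small C-terminal domain, which must close to form the catalytic site. Tidy saturation curves would reassure me as falsely as antagonist binding does, and I could underestimate capacity.

C-terminally tagged ACSL6 can be about tenfold less active per enzyme than the N-terminally tagged form, probably because closure is hindered. Labs' results are mixed, so I need my own check. I'll encode His6, a short linker and the full-length protein, stopping at the last native residue. I'll express that, the published design and untagged enzyme separately, quantify them with one anti-ACSL antibody, and compare Vmax and Km. Wherever they disagree, I'll use the untagged values.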